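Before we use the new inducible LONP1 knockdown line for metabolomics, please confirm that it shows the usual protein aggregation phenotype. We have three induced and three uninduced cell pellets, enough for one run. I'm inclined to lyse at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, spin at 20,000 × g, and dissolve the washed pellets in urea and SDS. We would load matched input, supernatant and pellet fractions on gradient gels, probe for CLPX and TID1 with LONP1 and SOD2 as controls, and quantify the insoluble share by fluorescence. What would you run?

With only one run available, I need to know where CLPX and TID1 will end up. One percent Triton should open the mitochondrial membranes at 2 mg/mL, releasing soluble matrix proteins while leaving substantial aggregates to sediment at 20,000 × g. Small aggregates may stay in the supernatant, so I could underestimate the insoluble share, but that is unlikely to erase a clear phenotype. Harsher detergent could dissolve what I am trying to measure.

Unbroken mitochondria or trapped supernatant could put soluble protein in the pellet. Washing reduces that carryover, and SOD2 should expose what remains. Loss of LONP1 could also raise the total amounts of my markers, but matched inputs and a fractional readout separate accumulation from a change in solubility. TID1 has two isoforms, and unprocessed precursors may appear after knockdown, so extra bands would not alarm me.

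Because I am starting from whole cells, nuclei will sediment too, and their DNA will be released in urea and SDS. That seems the most likely practical problem, since a stringy sample could leave aggregated protein in the tip or the well. Boiling would be a poor remedy because hot urea modifies proteins. Shearing costs no material, and comparing supernatant plus pellet with input will already show whether much has gone missing.

I will run the protocol as drafted on all six samples together, adding only a brief sonication of the dissolved pellets and denatured inputs until they pipette freely. I will load equal cell equivalents and calculate pellet signal over pellet plus supernatant for each replicate. If LONP1 is depleted and both CLPX and TID1 shift consistently into the pellet while SOD2 stays largely soluble, the line goes forward to metabolomics.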